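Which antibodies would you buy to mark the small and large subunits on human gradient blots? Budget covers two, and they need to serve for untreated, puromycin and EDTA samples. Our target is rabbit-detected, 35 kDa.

I'd buy mouse monoclonals against RPS6 (eS6) for the small subunit and RPL4 (uL4) for the large. Both proteins should stay with their subunits after puromycin or EDTA, and mouse primaries let you read them alongside your rabbit antibody by two-colour fluorescence.

For RPS6, Cell Signaling's clone 54D2 is well established. Make sure you order the total protein antibody, since phosphorylation varies with treatment. For RPL4, choose one whose datasheet shows a clean endogenous band in human lysate. RPL4 runs at about 47 kDa and RPS6 at about 32 kDa, so they can share a channel. RPS6 will sit close to your target, so use cross-adsorbed secondaries and put the target in the 800 nm channel, where background is lower.

If you only have chemiluminescence, I'd swap RPS6 for RPS19 or RPS14, both around 16 kDa. You can then cut the membrane into three strips and use antibodies from either host without stripping. Use a 4-20% gel and a 0.2 µm membrane, and check that you can cut cleanly between your target and RPL4.

A few popular markers are poor choices here:

- RPS10 (eS10) is fine in untreated lysate, but EDTA can strip it from the small subunit and leave it at the top of the gradient.
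- RPL5 and RPL11 can leave the large subunit with 5S rRNA in EDTA.
- RPLP0 is a stalk protein that can partly detach in EDTA, and it runs almost on top of your target.
- RACK1 is also about 35 kDa, as is RPS3 within a few kDa, so neither improves on RPS6.

Start at 1:1,000 overnight at 4 °C, or the datasheet dilution, and test each antibody alone on ordinary lysate before using gradient fractions. The markers will probably be much stronger than your target, so dilute them further if they saturate.

Expect both markers in the 80S and polysome fractions of untreated samples, with a shift towards 80S and subunits after puromycin. EDTA should separate them into two peaks that sediment more slowly than native 40S and 60S, so assign those fractions from that gradient's own trace. Retention can vary with buffer and EDTA dose, so on your first EDTA gradient, blot every fraction and confirm that your chosen markers follow 18S and 28S rRNA.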